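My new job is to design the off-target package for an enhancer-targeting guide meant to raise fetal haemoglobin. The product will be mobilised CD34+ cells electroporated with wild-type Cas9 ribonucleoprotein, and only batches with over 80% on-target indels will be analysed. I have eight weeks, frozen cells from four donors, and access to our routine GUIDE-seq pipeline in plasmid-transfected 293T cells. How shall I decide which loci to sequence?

Poor delivery could make any guide look innocent, but the 80% requirement disposes of that.

What bothers me is the gap between where I can conveniently search and where the answer has to hold. A stress test on a substitute reveals the substitute's weaknesses, and only those that the detector picks up. To treat it as an upper bound, I'd have to assume that nothing becomes more vulnerable on moving to the real thing.

I can't assume that of 293T cells. Plasmid generally gives more off-target editing overall, yet a locus at background in a line can be edited in primary cells, conceivably through differences in chromatin, repair or delivery. GUIDE-seq can also miss a locus that really is edited in the line. With its hits alone, I might certify the product on a set of true negatives and overlook the positives. The evidence doesn't tell me how often this happens, or that prediction alone would do better.

I'll therefore nominate sites both ways and test them all in CD34+ cells. While GUIDE-seq runs, I'll do a COSMID search with a ceiling of three mismatches in the 19 PAM-proximal bases. Every locus on either list, probably several dozen, gets deep-sequenced after editing by the manufacturing protocol. Each donor's unedited cells will set the background site by site, and marginal signals must recur in another donor. My write-up will specify how loci were chosen, how many were tested and the detection limit.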